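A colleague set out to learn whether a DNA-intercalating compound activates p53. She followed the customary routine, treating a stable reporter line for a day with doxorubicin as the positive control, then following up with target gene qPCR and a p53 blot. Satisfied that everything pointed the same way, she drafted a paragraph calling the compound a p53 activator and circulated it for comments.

The draft needs a test of whether the response survives without p53. An intercalator that weakens nucleosomes can switch on an integrated reporter in p53's absence, and at least one does the same to endogenous targets. Her qPCR may therefore repeat the reporter's error. The blot cannot resolve this, because p53 can accumulate without driving the transcription. Nor can doxorubicin, which harms both DNA and chromatin.

She should treat parental and matched p53-knockout cells side by side, confirming protein loss in treated samples, and remeasure the reporter and transcripts. Etoposide or bleomycin belongs in the experiment because each damages DNA without histone eviction and should induce only the parental reporter. She should give both the ratio to vehicle and the difference from vehicle, per cell, since knockout can sharply lower the baseline.

Loss of induction would justify her claim. Continued induction would mean that at least some of the response bypasses p53. Not every laboratory sees this bypass, so she should find out directly and meanwhile label p53 dependence as untested.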